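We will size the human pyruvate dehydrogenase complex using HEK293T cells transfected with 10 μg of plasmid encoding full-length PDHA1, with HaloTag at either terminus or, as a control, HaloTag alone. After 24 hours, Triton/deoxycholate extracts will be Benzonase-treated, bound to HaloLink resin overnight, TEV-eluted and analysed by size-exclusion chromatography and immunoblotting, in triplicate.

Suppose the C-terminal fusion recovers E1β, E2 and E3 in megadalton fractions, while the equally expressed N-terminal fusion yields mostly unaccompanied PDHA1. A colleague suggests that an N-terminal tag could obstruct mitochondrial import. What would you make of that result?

Your colleague is very probably right: the N-terminal result reflects failed targeting and says little about how the complex assembles.

PDHA1 begins with a cleavable mitochondrial presequence of about 30 residues. Placing the roughly 33 kDa HaloTag ahead of it should leave the fusion in the cytosol, away from its matrix partners, however well it is expressed. Any fusion that was imported and processed would lose its tag and escape capture. Both routes predict recovery of unaccompanied PDHA1.

The C-terminal fusion leaves the presequence free, and its megadalton recovery of E1β, E2 and E3 supports incorporation. Use that construct for sizing. Imaging with a fluorescent Halo ligand and a mitochondrial marker would confirm the explanation.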